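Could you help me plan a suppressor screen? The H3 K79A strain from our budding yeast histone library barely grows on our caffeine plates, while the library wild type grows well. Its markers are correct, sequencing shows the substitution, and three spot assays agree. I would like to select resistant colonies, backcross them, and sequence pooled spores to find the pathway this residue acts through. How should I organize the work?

Normally you would select straight from that stock, but you might spend months suppressing a defect unrelated to K79A. Library strains can hide secondary mutations, or become diploid yet still mate, filling your backcrosses with dead spores. Even strong sensitivity can disappear on rebuilding.

First integrate K79A into a fresh haploid, cross in the deletion of the second H3-H4 locus, and make a wild-type control identically. Before any cross, check DNA content by flow cytometry against known haploids and diploids. Start selecting suppressors once several independent isolates are sensitive and the sensitivity segregates with K79A.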